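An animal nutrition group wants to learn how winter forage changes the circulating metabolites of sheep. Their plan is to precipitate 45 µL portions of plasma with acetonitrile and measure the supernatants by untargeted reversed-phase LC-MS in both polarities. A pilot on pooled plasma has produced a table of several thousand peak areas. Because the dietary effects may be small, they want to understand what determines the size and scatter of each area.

A peak area is approximately A = k × C × r, where k is instrument response, C is plasma concentration and r is the fraction reaching the supernatant.

Suppose a fraction b of a hydrophobic metabolite is bound to protein, and a fraction t of that is trapped during precipitation. Then r = 1 − bt. Trapping lowers the signal, and differences in trapping between tubes add scatter. A standard delivered in the solvent has had little chance to bind, so it may reveal neither effect.

If acid reduces b, recovery rises and depends less on t. The acid must therefore act before the pellet is removed, which would explain why acidified finished extracts and acidic mobile phases do not restore signal. This mechanism is plausible but unproven.

The dose is empirical. The benefit appears at about 1% (v/v) formic acid in the sample, with less falling short and up to 5% adding nothing. Adding volume v of an S% stock to plasma volume V requires Sv/(V + v) = 1, so v = V/(S − 1). The procedure follows:

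1. Add 5 µL of 10% aqueous formic acid to 45 µL of plasma.
2. Vortex for 30 seconds and place on ice for a short, fixed interval.
3. Add 200 µL of cold acetonitrile and vortex for 30 seconds.
4. Chill for 30 minutes, centrifuge at 16,000 × g for 15 minutes at 4 °C, and recover the supernatant.
5. Process blanks and pooled controls likewise.

Expect larger areas in both polarities and less scatter mainly in positive mode. Since support comes from a single laboratory, test at least five replicates of the sheep pool with acid and five without. Compute each feature's CV as 100 × standard deviation / mean. Adopt the acid if areas grow, more features fall under 30% and 5% CV, and priority compounds are preserved. Check polar and acid-labile targets separately, because some lose signal.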